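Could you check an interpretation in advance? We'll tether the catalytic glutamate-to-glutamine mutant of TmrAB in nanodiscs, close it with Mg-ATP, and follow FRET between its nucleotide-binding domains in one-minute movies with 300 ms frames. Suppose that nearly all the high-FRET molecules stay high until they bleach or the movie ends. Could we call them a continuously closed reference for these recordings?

You are relying on the removal of one escape route, and that can disappoint if a second runs at a similar speed. In bovine MRP1, the equivalent mutant simply reverses closure, reopening after about 30 seconds as wild type does. That is why an unfamiliar transporter needs occupancy and dwell measurements on both the mutant and vanadate-trapped wild type.

Your protein, though, is TmrAB in nanodiscs, where escape is known to be slow. With a closed half-life of about 24 minutes, only some 3% of closed molecules should open during a movie. Your steady traces would mean just what they appear to mean, so go ahead and use them as the reference.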